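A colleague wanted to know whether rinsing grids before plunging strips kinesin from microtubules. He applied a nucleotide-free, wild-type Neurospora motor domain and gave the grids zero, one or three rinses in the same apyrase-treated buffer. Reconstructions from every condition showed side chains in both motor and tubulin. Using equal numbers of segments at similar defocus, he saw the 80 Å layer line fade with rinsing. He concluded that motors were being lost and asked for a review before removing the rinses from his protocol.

His interpretation is sound. A fading 80 Å line becomes ambiguous when the samples might differ in how firmly the heads are held, as can happen across mutants or nucleotide states. Motors that remain attached but sway then contribute little to the repeat, and coverage has to come from real-space density, supported by co-sedimentation.

Nothing points to that here. The protein and nucleotide state are the same throughout, and, decisively, motor side chains are visible under every treatment. Mimicking the loss of half the heads would take axial movement of around 15 Å, which would wipe out such detail. The heads are rigid, so the line is a fair guide to their number.

He can finish the analysis in the ordinary way. Because intensity varies approximately with occupancy squared, he should divide each background-corrected intensity by the unrinsed value and take the square root to get the fraction retained. Resampling micrographs will supply error bars. No additional coverage assay is needed, and he can go ahead and omit the rinses.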